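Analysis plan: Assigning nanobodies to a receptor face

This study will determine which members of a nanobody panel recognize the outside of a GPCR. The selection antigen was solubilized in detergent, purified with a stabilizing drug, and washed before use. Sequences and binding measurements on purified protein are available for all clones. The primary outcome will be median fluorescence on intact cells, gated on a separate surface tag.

No clone will be excluded on ligand-free staining alone, because extracellular binding may require a drug in the pocket, often the one washed out before selection. Each will be tested with vehicle, every exact ligand used in receptor production, an agonist, and at least two additional, dissimilar antagonists. Ligands will remain saturating from preincubation through acquisition. Signal at least fivefold above ligand-matched, receptor-negative cells in any condition will count as a hit. Hits will be reported as ligand-independent, ligand-blocked, or ligand-dependent. All others will remain unassigned pending permeabilized staining.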